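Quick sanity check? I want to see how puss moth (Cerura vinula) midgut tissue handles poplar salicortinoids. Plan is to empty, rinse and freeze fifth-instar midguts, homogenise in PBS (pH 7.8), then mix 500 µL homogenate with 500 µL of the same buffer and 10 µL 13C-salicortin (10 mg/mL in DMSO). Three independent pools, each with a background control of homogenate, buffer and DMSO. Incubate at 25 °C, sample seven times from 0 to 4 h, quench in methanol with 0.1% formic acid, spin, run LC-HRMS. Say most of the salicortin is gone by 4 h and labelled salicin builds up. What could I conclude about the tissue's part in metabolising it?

Let's ask what else in the tube could turn salicortin into salicin. We start with about 0.1 mg/mL, roughly 230 µM. DMSO at 1% should barely affect esterases, the 13C label has a negligible effect on rate, and this polar glucoside shouldn't stick much to plastic or pellet. Sticking wouldn't make salicin anyway. Methanol can attack esters, but the weakly acidic quench should keep that slow if we hold the vials cold.

The buffer deserves more thought. Salicortin has a base-labile ester whose cleavage releases salicin, and our background control contains no salicortin, so it can't measure that. How fast would it have to be? To remove three quarters in 4 h, buffer alone needs a half-life of 2 h. At pH 7.8 and 25 °C we have only about 0.6 µM hydroxide, far milder than a strongly alkaline caterpillar gut. Even with some phosphate catalysis, my rough expectation is a half-life of many hours or longer. A 12 h half-life, for example, would cost us about 20%. So we should expect some background, but probably not most of the loss.

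Could the activity come from leaf enzymes or microbes? Emptying and rinsing removes most of both, leaving tissue as the likeliest source. Freezing and homogenising should spare many hydrolases, although they also release intracellular enzymes and dilute cofactors.

Our likeliest reading, then, is that the midgut homogenate drives most of the breakdown, with labelled salicin showing cleavage of the added salicortin. To put a number on the tissue's share, we should run salicortin in buffer alone over the same time course and subtract its rate constant, with boiled homogenate added if we want to call the activity enzymatic. We should also look for labelled intermediates, since salicin needn't form in one step or be the end product in a living larva.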